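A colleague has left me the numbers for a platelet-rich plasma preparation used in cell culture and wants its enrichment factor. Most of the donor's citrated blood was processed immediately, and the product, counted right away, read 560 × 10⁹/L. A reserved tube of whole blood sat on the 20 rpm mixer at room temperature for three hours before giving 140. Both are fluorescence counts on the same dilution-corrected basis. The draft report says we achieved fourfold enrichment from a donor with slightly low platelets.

Repeat the preparation with the starting blood counted immediately, and withhold the fourfold claim until then. My denominator comes from a tube that was turning for three hours. That typically removes about 30% of countable platelets from citrate blood by aggregation, twice the loss in an undisturbed tube, so a routine 10–20% adjustment would still flatter us.

Provisionally, the starting count was 140 / 0.70 = 200. The donor was probably normal, and enrichment was nearer 560 / 200 = 2.8. I'll record that as an approximation beside the actual readings, since one donor can stray far from the typical loss. I won't adjust the product, which was counted fresh. Nor would I trust a whole-blood factor in plasma without comparing mixed and resting aliquots myself.

Could another reserve tube help? An EDTA count would stay almost constant on the mixer, though it can run about a tenth above fresh citrate and so skew my ratio. Magnesium sulfate keeps when upright and still, but sheds roughly a third after three hours' rotation. Immediate citrate counting is the simplest fix.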